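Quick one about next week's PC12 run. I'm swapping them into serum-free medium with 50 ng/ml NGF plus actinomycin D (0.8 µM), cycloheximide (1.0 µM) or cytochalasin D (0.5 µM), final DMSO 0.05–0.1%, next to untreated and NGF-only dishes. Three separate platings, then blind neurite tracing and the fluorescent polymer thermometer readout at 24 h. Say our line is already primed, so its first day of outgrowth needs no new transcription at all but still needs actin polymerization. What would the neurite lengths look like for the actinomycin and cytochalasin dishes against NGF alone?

The inhibitor dishes carry DMSO and the NGF-only dishes apparently don't, so any solvent effect would be counted as a drug effect. At 0.05–0.1%, though, you are in a range PC12 cells generally tolerate well for a day, and roughly tenfold or more below where I would expect substantial effects on outgrowth. The actinomycin and cytochalasin dishes also get similar amounts, so solvent could hardly produce a large gap between them. It doesn't change the prediction.

The actinomycin dishes should have neurites about as long as those with NGF alone. A dose of 0.8 µM is roughly 1 µg/ml, enough to shut down most transcription, but on your premise the primed cells already have the RNA and machinery they need for the first day. Blocking new transcripts therefore removes nothing that outgrowth requires in that window.

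The cytochalasin dishes should have much shorter neurites, with many cells showing only stubs or none. Cytochalasin D caps the fast-growing ends of actin filaments, and 0.5 µM is enough to disrupt the polymerization that drives filopodia and growth cone advance. Priming can't get around that, because the cells have to keep assembling actin as they extend.

Across the three platings, expect the 24 h tracings to put NGF alone and NGF plus actinomycin close together at the top, with NGF plus cytochalasin well below them, towards the untreated dishes.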